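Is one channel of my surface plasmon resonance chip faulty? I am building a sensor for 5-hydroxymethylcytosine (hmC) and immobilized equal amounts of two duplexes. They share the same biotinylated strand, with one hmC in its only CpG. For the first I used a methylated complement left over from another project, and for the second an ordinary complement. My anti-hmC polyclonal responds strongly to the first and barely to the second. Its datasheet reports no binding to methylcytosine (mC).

Your two complements put different cytosines opposite the hmC, so one channel presents hmC/mC and the other hmC/C. An antibody can strongly favour the first despite identical hmC content, and injecting more may not close the gap. The datasheet can still be correct, since mC can enhance hmC recognition while being a poor ligand by itself.

Test this on a fresh chip with the channel positions swapped. Add matched hmC/hmC and mC/mC duplexes, a C/C reference and a single-stranded hmC positive control, using further chips as needed. Anneal with surplus nonbiotinylated strand so that no bare hmC strand gets immobilized. Inject an antibody concentration series without strand-separating regeneration, subtract the reference, and divide by DNA loading.

If weak binding follows hmC/C to its new position, with hmC/mC strong and mC/mC quiet, the opposite strand is responsible. Do run this check, because support for the effect is confined to gel shifts with one polyclonal. If it holds, a sensor for total hmC should present fully denatured DNA to this antibody.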